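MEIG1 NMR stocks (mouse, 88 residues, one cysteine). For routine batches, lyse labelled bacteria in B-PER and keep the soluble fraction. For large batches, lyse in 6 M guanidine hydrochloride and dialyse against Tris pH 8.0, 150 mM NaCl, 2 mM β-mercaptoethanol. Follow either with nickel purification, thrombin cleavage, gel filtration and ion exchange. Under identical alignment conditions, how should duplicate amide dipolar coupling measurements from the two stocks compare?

The comparison depends on whether the guanidine route returns MEIG1 to the fold it adopts in the cell. Refolding by simple dialysis is best suited to small, single-domain proteins that find their structure unaided, with no disulfides to pair, cofactor to reload or propeptide to guide them. MEIG1 fits that description well. It has only 88 residues, its single cysteine cannot form an internal disulfide, and it can already be recovered soluble from bacteria.

The main risk is that refolding a concentrated lysate traps aggregates or a domain-swapped dimer. Dipolar couplings would be sensitive to this, since they depend on both bond orientations and overall alignment. However, aggregates and stable dimers should separate on gel filtration, and ion exchange provides further selection. To change the answer, a substantial population would have to be a long-lived, differently folded monomer that copurifies through both columns. That is unlikely for so small a protein, and the likelier cost of refolding is lost yield.

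The cysteine could also form an intermolecular disulfide or a mercaptoethanol adduct. Fresh reductant limits both, and the dimer would be removed by size. An adduct would most likely shift or double a few neighbouring peaks, which you would see in the HSQC spectra you collect anyway, while leaving the overall pattern of couplings intact.

I would expect the two stocks to give the same amide couplings within experimental error. Plotted against each other, they should lie on a line of slope near one through the origin, with scatter comparable to that between duplicates of one stock, roughly 1 Hz for good spectra. Any small difference in alignment medium concentration would scale all the couplings together and would not indicate a structural change. It is reasonable to use the two stocks interchangeably.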